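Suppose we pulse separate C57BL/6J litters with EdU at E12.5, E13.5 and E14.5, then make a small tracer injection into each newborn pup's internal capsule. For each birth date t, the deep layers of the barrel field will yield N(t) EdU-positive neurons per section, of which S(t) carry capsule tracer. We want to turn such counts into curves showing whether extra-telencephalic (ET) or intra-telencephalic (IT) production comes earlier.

Write N = S + C + U, where C counts neurons traceable from the callosum, U counts those neither route labels, and overlap is negligible. Taking N − S as IT assumes that all of U is IT. At E12.5, both S and C are nearly zero, so that assumption alone classifies the earliest cohort and could distort the order.

Instead, measure C with a contralateral P5 callosal fill, which is workable although not proven more accurate. For each layer, compare S(t)/ΣS with C(t)/ΣC, summing over dates, and report U as unclassified.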